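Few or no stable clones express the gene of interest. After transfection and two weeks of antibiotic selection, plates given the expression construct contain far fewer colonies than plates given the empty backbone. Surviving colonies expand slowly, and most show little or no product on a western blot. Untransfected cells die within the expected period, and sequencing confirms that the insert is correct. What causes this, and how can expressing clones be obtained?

The gene product is most likely toxic or slows growth, so selection favours cells that have silenced or lost the insert while keeping the resistance marker. The best remedy is to establish clones with the gene switched off.

Move it into a doxycycline-inducible vector and select in tetracycline-free serum. Pick 12 to 24 clones, freeze them early, and screen duplicate wells after 24 to 48 hours with 10 to 1,000 ng/ml doxycycline. Keep those with no detectable uninduced expression.

Before recloning, transfect the current construct transiently with a GFP marker and compare it with the backbone over one to four days:

- If product appears and green cells die or stop dividing, toxicity is confirmed. An inactive mutant that restores colony numbers implicates the protein's activity.
- If product appears and cells stay healthy, the insert may be weakening marker expression, particularly upstream of an IRES. Use the lowest fully selective antibiotic dose or link the marker through a 2A peptide.
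- If green cells are healthy but product is absent, check the promoter, Kozak context and antibody.

Should even leaky expression prevent cloning, add a degron, try a more tolerant cell line, or work with freshly transduced lentiviral pools. A weaker promoter is worth trying when expression must be continuous.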